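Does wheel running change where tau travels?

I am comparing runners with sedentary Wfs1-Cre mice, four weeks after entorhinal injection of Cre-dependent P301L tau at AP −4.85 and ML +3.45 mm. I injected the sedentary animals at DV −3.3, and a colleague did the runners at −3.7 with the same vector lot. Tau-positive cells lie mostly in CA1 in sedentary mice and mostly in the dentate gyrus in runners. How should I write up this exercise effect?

Best answer: You cannot credit running yet, because your depths predict that pattern. Even in Wfs1-Cre mice, −3.3 favors CA1, whereas −3.7 yields dentate tau and fainter CA1 labeling. This does not imply leaky Cre.

Since depth and exercise coincide completely, statistical adjustment cannot separate them. Repeat with both groups at one depth, choosing −3.3 for CA1. Verify placements blind to hippocampal staining, count both subfields, and compare only similarly placed animals. The depth effect is only roughly characterized, so check both sites with a Cre-dependent reporter first.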